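A hasty reader of a nuclear magnetic resonance spectrum may declare a folded protein unfolded. When the protein clumps, signals from its rigid core broaden and disappear, leaving mainly its floppy segments visible. Dilution and mild detergent can bring the missing signals back.

A nanopore user may similarly mistake sparse events for too little sample. The pore detects peptides as they interrupt a current, but an excess of greasy ones jams it, possibly through sticking or double entry. In both cases, plentiful material gives little useful signal.

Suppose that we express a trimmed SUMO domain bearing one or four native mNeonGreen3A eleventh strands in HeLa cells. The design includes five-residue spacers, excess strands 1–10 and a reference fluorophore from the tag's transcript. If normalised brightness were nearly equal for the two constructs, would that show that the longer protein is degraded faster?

That inference treats closely packed hydrophobic units as though all were detectable. Wherever such units can adhere, signal may understate abundance.

| Part | Spectrum | Nanopore | Array |
|---|---|---|---|
| Crowded material | Protein | Greasy peptide | Linked strands |
| Missing output | Core peaks | Clean events | Fluorescence |
| Tempting reading | Unfolded | Too dilute | Degraded |

Dimness alone therefore cannot establish degradation. The remedies differ, however: dilution separates free molecules, whereas repeats remain neighbours at any expression level.

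A native four-copy array is normally only about 30% brighter than one strand. Self-association is the probable reason, although that rests on structure prediction. To improve it, shorten every repeat to its first 13 residues, removing the dispensable aspartate and methionine pair. Add one or two aspartates at each end that you trimmed, and try each version with and without tyrosine at position 12. Keep the spacers and carrier. Rank the candidates as arrays, since single tags can miss the problem, using median split-to-reference ratios beside the native array and the intact protein.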